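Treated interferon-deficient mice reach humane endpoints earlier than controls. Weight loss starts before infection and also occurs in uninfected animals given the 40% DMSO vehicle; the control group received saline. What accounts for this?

Vehicle toxicity is the most likely explanation. Weight loss before infection, and in uninfected animals given vehicle, shows that the 40% DMSO regimen is doing harm by itself. Those mice start the infection already compromised and reach the weight cutoff sooner. Because controls received saline, this study cannot tell you whether the compound helps or harms.

Pause that regimen and review it with your veterinarian. Reformulate with DMSO at 10% or less, ideally 5%, at 5 to 10 mL/kg. For injection, 10 to 20% hydroxypropyl-beta-cyclodextrin is a good starting point. If solubility is limiting and the compound is orally available, try a 0.5% methylcellulose suspension by gavage. Check for precipitation and confirm exposure after either change.

The compound could be adding toxicity, and dosing stress or injury may contribute. Separate these with a pilot in uninfected mice of the same strain, giving saline, new vehicle or compound in new vehicle to three to five animals each for the full schedule. Loss with compound alone calls for a lower dose, while loss in every group points to technique or dosing frequency.

Then repeat the efficacy study with controls matched for vehicle, volume, route and schedule, keeping the same humane endpoints. Record weights from before the first dose and measure viral load on a fixed day, so you can distinguish poor tolerability from worse infection.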